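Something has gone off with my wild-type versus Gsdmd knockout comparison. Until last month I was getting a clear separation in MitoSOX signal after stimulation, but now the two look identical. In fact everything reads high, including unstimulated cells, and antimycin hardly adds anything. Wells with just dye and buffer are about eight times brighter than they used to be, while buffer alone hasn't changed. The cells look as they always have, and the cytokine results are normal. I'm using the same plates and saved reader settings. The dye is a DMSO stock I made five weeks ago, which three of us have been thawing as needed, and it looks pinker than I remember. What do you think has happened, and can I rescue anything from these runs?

Your MitoSOX stock has almost certainly oxidized. An eightfold rise in cell-free fluorescence with unchanged buffer points straight at the dye, and the deeper pink fits five weeks of repeated exposure to air, light and moisture. The oxidized product stains cells regardless of their superoxide production, masking both the genotype difference and the antimycin response.

Here is what I would do next:

1. Discard the stock, keeping a little for comparison. Warm an unopened 50 µg vial to room temperature and dissolve it in 13 µL of fresh anhydrous DMSO to make 5 mM.
2. Compare old and new dye on one plate, using cell-free wells, unstimulated cells and cells given antimycin at your usual dose (10 µM for 30 minutes is typical). Fresh dye should restore both the low blank and the antimycin response.
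3. If the new blank is also high, make fresh buffer, since contaminants can oxidize dye without being fluorescent themselves. If that fails, try another dye lot.
4. Freeze single-use aliquots at −20 °C or below, dark and with desiccant. Aim to use them within a week or two, and dilute immediately before loading.

I would not try to rescue the affected MitoSOX values. Blank subtraction cannot correct for oxidized dye inside cells, where binding to nucleic acids makes it brighter, and the failed positive control means these runs say nothing about whether the genotypes differ. Your cytokine results remain usable, as do saved supernatants or lysates for ELISAs and blots.

The deterioration was probably gradual, so plot the dye-only blank and antimycin response by date for every run with this stock. Keep those in which both controls fall within your historical range, regardless of the genotype result, and repeat the rest. Ask your two colleagues to check theirs too.

In future, read a dye-only well before staining, and replace the dye if it exceeds about twice your normal value.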